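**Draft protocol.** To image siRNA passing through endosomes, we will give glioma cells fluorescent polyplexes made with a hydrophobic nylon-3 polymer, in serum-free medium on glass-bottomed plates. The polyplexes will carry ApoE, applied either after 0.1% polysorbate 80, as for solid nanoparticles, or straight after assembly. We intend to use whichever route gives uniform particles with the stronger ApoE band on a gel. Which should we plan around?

**Comments.** The route is being chosen by a property measured several steps before the event you need. Such a property can improve while a later step fails, so the ranking may come out backwards. A drug dried together with cellulose can be highly soluble yet release more slowly than a simple powder blend, probably because it is trapped in the cellulose.

Here the gel band is the promising property and cell entry is the later step. Your rule would favour polysorbate and leave you almost nothing to image. With these polyplexes, the precoat increases ApoE binding but drops uptake to the level of free siRNA, and normal size and charge are no protection. Disassembly in medium is a possible, unproven explanation.

Take the second route. It should raise uptake by about 70% with this polymer, although polyethyleneimine would gain little.

1. Assemble the polyplexes for 30 minutes in 10 mM HEPES, pH 7.2, without surfactant.
2. Add ApoE, starting at 12.5 µg/mL, and leave for one hour at room temperature.
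3. Before imaging, compare 24-hour uptake with uncoated polyplexes and free siRNA by flow cytometry, quenching surface fluorescence with trypan blue.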